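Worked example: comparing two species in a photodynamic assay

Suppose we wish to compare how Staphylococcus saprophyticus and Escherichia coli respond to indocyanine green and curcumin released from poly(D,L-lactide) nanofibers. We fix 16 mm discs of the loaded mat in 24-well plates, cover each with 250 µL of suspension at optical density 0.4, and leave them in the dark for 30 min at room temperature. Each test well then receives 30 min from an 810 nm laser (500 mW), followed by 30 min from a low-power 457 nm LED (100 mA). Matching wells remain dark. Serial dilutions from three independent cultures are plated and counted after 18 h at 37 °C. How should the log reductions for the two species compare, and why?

S. saprophyticus should show the larger log reduction, with E. coli considerably less affected. The exact gap depends on how much photosensitiser is released and how much light it absorbs.

The main reason is the cell envelope. Indocyanine green absorbs at 810 nm, producing heat and some singlet oxygen, and warming the fibers helps release curcumin. Curcumin then generates reactive oxygen species at 457 nm. Singlet oxygen travels only a fraction of a micrometre, so killing depends on getting the photosensitiser close to something vital. S. saprophyticus is Gram-positive, and its porous wall lets both compounds approach the cytoplasmic membrane. E. coli has a negatively charged outer membrane that largely excludes both anionic indocyanine green and hydrophobic curcumin.

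We might wonder whether the light kills bacteria by itself. Spread over a well, the laser supplies roughly 0.25 W/cm², and neither species absorbs much at 810 nm. The liquid is only about 1.3 mm deep, so water takes up roughly 0.3% of the beam, or 1–2 mW, far too little for lethal heating. Any substantial warming comes from the dye and is part of the treatment. Blue light can kill through endogenous pigments, but at 457 nm this generally takes on the order of hundreds of J/cm², whereas a 100 mA LED would deliver roughly tens at most in a typical arrangement. Light alone should therefore contribute little and is very unlikely to change the ranking.

For each culture, we calculate log₁₀(dark CFU/mL ÷ illuminated CFU/mL), then average the three values per species. Using each species' own dark wells allows for their different counts at the same optical density. We expect the higher value for S. saprophyticus, which has no outer membrane to shield it.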